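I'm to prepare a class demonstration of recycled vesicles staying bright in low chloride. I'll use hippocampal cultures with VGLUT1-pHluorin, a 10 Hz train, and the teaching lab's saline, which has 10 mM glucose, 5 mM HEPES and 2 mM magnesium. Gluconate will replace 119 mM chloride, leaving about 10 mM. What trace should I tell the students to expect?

I'm assuming that an effect will carry over whatever the base recipe. But supporting ingredients vastly outnumber the reactants, and can be partly responsible for it. Fatty acid α-dioxygenases, for example, seem to have a sharp pH optimum in a universal buffer mixture, yet show a broad one in suitable single buffers.

My counterpart is trapped HEPES, which probably sets the final pH once low chloride stalls the pump. With so little, I could promise a plateau that never appears.

Gluconate leaves that plateau in 25 mM HEPES, whereas 5 mM allows full recovery. So I'll predict slow but complete reacidification. I'll also show gluconate and methanesulfonate in 25 mM, alongside chloride controls. Only gluconate should stay bright there, though both substitutes should slow acidification.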